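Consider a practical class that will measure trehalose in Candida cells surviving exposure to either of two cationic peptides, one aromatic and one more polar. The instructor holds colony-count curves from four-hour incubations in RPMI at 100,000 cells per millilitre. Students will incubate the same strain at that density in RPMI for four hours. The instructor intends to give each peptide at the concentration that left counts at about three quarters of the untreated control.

The instructor can use those concentrations directly. Dose transfer becomes unreliable when potency is measured in low-salt buffer and then applied in growth medium, because one analogue may lose far more activity than another. These curves were obtained in RPMI, at the density and duration the class will use, so each already includes the medium's effect on that peptide. Read each dose from its own curve, apply no multiplier, and include an untreated culture and a routine viability check on the day.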